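Low concentrations of antibody against their coat protein can make white blood cells ingest live malaria parasites. Beads displaying the same coat protein need far more, possibly because they imitate the packed native surface poorly.

Equally, an enzyme missing its tail may work when produced alongside its partner but fail when they are combined later, probably because it aggregates alone. Systems assembled from separate pieces can conceal real activity.

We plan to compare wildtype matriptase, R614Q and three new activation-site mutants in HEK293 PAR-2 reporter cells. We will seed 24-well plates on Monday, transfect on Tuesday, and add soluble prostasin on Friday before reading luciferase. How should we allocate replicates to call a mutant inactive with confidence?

Every replicate would use a partner removed from its native surface, and lost support causes a bias that repetition cannot reduce. With prostasin presented artificially, like the bead protein, and mutants as vulnerable as the tailless enzyme, we could become confidently wrong that cleavage is essential.

Unlike wildtype, R614Q misses soluble prostasin entirely, although the two respond comparably to coexpressed active prostasin, probably because it is anchored. The new mutants may do likewise, so allocate wells as follows.

1. On Tuesday, cotransfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2, plus reporters. Omit Friday's protein.
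2. Replicate each variant, and no-matriptase wells, across active prostasin, inactive S238A and empty vector.
3. Count a run's negatives only if both wildtype and R614Q signal.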